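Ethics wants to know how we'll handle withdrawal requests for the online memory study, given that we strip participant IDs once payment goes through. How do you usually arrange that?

The usual arrangement is to allow withdrawal until a stated cutoff, and explain before consent that data can't be removed once they're anonymous. I'd pay promptly but delay stripping IDs for 14 days, so people have time to reconsider. You could propose this:

1. Participants can stop at any time by closing the browser. Incomplete data are deleted, and the information sheet explains any partial payment.
2. The debrief page offers a final chance to withdraw their data.
3. For 14 days afterwards, they can withdraw by messaging the team with their platform ID, without giving a reason or losing payment.
4. The link between IDs and responses is stored separately, encrypted and restricted to named researchers. Requests are completed and confirmed within five working days.
5. Once the window closes and pending requests are handled, the link is destroyed.

For the consent form, try: "You may withdraw your data within 14 days of taking part. After that, we remove identifying details and cannot locate or delete your responses."

If IDs must go at payment, give each person a random withdrawal code stored only with their responses, valid until a stated date. The data may count as pseudonymised until those codes are deleted.

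Remember that IDs, IP addresses and matchable timestamps often survive in raw exports, backups and the hosting platform, so clear those too.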